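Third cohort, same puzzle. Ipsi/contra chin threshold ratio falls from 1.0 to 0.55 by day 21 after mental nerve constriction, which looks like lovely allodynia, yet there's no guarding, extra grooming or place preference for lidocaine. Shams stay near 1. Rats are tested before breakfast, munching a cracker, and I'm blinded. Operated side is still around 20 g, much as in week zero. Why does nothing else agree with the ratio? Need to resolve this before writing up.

Your ratio is falling because the contralateral threshold is rising, which can happen after mental nerve constriction in rats tested while eating. If the operated side is still 20 g, normal during feeding, a ratio of 0.55 puts the other side near 36 g. The operated side hasn't become more sensitive than baseline, which fits your other negative results.

Plot raw thresholds for each side in every rat, especially the shams, since a ratio of 1 can hide both sides drifting together. Check that your filaments reach at least 40 g, and flag readings at the cutoff.

If shams stay near 20 g, as I'd expect, the rise is specific to injured rats. Its cause is uncertain. The food reward may suppress pain responses, or they may chew on the intact side, masking responses there or changing your access. Blinding wouldn't prevent either.

If shams also climb towards 36 g, growth, habituation or absorption in the cracker is probably raising thresholds generally. The operated side's failure to follow could then be real relative hypersensitivity, which needn't produce ongoing pain. Test that directly against the shams' operated side.

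To check, retest injured and sham rats with and without the cracker, after habituating them to testing without food. Keep fasting and rewards constant across cracker sessions. Counterbalance condition and side order, and film the chewing. Watch for stiff filaments simply pushing the head aside at these forces.

If no animals remain, report both sides' raw values and describe an asymmetry driven by rising contralateral thresholds. I wouldn't call it allodynia from the ratio alone, and this injury doesn't always produce mechanical hypersensitivity.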